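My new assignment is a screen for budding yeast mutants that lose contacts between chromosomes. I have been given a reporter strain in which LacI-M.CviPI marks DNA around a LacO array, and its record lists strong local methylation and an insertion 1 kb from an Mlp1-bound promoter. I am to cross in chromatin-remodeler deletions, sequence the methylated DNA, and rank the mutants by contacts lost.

That 1 kb gap catches my eye, because it puts the array almost on a pore attachment site. It probably barely moves, so my baseline could be several-fold to over tenfold lower than with an offset array, leaving little for mutants to lose. Good local methylation cannot rule this out. Before crossing anything, I will scan both directions for Mlp1 peaks and relocate the array 7–9 kb from the nearest. Since that is a rule of thumb, I will compare both reporters in wild-type cells first.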